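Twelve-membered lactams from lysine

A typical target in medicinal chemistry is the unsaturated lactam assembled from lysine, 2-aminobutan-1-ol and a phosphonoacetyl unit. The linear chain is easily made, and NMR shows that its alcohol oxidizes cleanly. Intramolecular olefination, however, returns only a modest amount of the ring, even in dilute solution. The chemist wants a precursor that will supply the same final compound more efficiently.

A removable 2,4-dimethoxybenzyl (Dmb) group on an amide helps the chain close, but only in the right place. Intuition favors the central amide. Its nitrogen, however, is bonded to the aldehyde's α-carbon, and Dmb there may suppress cyclization completely. On the lysine ε-nitrogen, it generally allows yields of three quarters or better. Hindrance is the likely explanation, although direct evidence is limited. N-methylation has little effect and is a poor guide.

Install Dmb at the outset by reductive amination of Nα-Cbz-lysine, using 2,4-dimethoxybenzaldehyde (1.3 equivalents), NaBH₃CN and acetic acid in methanol overnight at 40 °C. Acylate the resulting amine with diethylphosphonoacetyl imidazolide, couple the amino alcohol with PyAOP and DIPEA, and oxidize with Dess–Martin periodinane. Introduce the aldehyde over two hours into Zn(OTf)₂, TMEDA and triethylamine (2.2, 1.2 and 4 equivalents) in THF, to about 5 mM, and stir overnight.

On a small first run, confirm the monomer mass and a vinyl coupling near 15 Hz. Treatment with 9:1 TFA/thioanisole for four hours at 50 °C then removes both Dmb and Cbz.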